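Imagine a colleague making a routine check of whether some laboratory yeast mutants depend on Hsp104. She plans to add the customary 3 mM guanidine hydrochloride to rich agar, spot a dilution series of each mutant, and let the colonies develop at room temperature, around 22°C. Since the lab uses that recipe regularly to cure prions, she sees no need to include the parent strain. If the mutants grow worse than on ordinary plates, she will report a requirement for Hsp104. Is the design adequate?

She should move the incubation to 30°C before changing anything else. The customary dose barely affects wild-type laboratory budding yeast there, but at about 22°C it inhibits colony growth on rich agar and can abolish it. Her design could thus make every mutant appear to require Hsp104, and without the parent she would never see that normal cells suffer too. Familiarity with the recipe from prion curing does not make it harmless at every temperature.

The revised procedure starts with a guanidine hydrochloride stock in water and YPD agar poured with and without 3 mM drug. She should spot matched serial dilutions of the parent and every mutant on both media and incubate them side by side. Each strain is then judged against its own untreated spots. The parent should look nearly the same on both plates, and a mutant that falls well behind on the drug is a candidate. The claim of Hsp104 dependence should rest on reproducing that defect with a deletion or dominant-negative allele.

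Only a strain or question that demands cool growth justifies a longer route. In that case she would first spot dilutions of a single wild-type culture on one batch of 0 and 3 mM plates at both temperatures. The expected result at 22°C is inhibition confined to the cooler drug plate, the mark of cold toxicity. Poor growth on both drug plates would send her back to the stock and strain, and good growth on both would allow 3 mM. For cold toxicity, the first remedy to try is a series of 0, 0.5, 1, 2 and 3 mM at her real temperature and cell density. She would choose the highest dose permitting near-normal wild-type growth and verify that it still acts on Hsp104, as a tolerated dose may be too weak.

Nothing in her stated aim requires cool growth. She should add the parent and put the paired plates at 30°C.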